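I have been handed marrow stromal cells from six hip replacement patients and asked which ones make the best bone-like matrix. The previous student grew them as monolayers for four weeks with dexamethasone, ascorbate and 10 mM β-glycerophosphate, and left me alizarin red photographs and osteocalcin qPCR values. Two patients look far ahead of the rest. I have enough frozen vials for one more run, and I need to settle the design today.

First, I will replace β-glycerophosphate with 3 mM sodium phosphate, pH 7.4. Otherwise each patient's alkaline phosphatase largely sets the dose, which climbs as cultures mature and drops at feeds. Free phosphate itself shifts osteocalcin, so my ranking could partly reflect unequal exposure.

Redder wells may hold worse mineral. I will measure calcium and phosphate colorimetrically in acid extracts, treating molar ratios well below bone's 1.63 as probable precipitation, which even infrared can miss.

Results are mixed across labs, so I will assay spent medium to check that phosphate really stays steady.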